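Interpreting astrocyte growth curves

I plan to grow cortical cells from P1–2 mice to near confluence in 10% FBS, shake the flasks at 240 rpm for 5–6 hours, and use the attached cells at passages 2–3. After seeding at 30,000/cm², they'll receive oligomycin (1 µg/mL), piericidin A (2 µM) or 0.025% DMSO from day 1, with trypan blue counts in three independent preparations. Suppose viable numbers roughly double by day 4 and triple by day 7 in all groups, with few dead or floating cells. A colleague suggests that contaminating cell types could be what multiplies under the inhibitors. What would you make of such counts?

If these counts led to a wrong conclusion, the hidden step would be cell identity, which neither trypan blue nor the vehicle control reports. Shaking removes most oligodendrocyte precursors and many microglia, but some microglia and meningeal fibroblasts can remain. Such cultures are typically around 90 to 95% astrocytes.

Suppose the astrocytes stopped dividing under the inhibitors. A 5% contaminant would have to expand 21-fold in about three days to double the total, dividing roughly every 16 hours, and 41-fold to triple it. Even a 10% contaminant would need an 11-fold expansion by day 4. It would have to achieve this without oxidative phosphorylation, under two different drugs, while happening to match the vehicle curve at both time points. By day 7 it would make up about 70% of the culture, which would probably be visible by phase contrast. The scarcity of dead or floating cells also argues against astrocytes dying and being replaced. Contaminants could contribute a little, but are very unlikely to explain the growth.

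Identical curves could also arise if the drugs were inactive. However, both doses are well above those normally needed, and two separate inhibitors would have to fail together. Cultured astrocytes readily increase glycolysis, so continued growth needs no such coincidence. Faster medium acidification would support drug activity, and an oxygen consumption measurement would confirm it.

The counts are best read as astrocytes surviving and proliferating at about the control rate despite inhibition of complex I or ATP synthase, in this serum-containing medium with glucose available. Staining day 7 wells for GFAP or ALDH1L1 with EdU and Iba1 would answer the colleague directly, and should show that astrocytes still dominate both the culture and its dividing fraction.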